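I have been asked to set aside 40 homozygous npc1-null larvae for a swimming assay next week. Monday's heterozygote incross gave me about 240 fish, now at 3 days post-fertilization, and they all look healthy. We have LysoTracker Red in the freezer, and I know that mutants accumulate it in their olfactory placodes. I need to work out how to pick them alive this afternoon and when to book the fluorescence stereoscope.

My instinct is to book the scope for the moment staining ends, while the signal is strongest. But normal larvae take up the dye too, and at that point mutants are only slightly brighter. With three siblings per mutant, I would put plenty of normal swimmers in my mutant group.

The useful difference is how long the dye stays. Sibling placodes fade in clean water, while mutant placodes remain bright for hours.

I will therefore stain at noon in 1 µM LysoTracker Red for one hour in the dark and rinse three times. **Then the larvae will sit in dye-free egg water for two hours**, dark and at 28.5°C. That puts my booking just after three. Once wild types stained alongside them have faded, I will anesthetize the clutch in small batches and keep those with bright placodes.

I expect about 60 positives, and far more would suggest incomplete washout. The evidence for this timing is limited, so I will genotype some bright and dim larvae before trusting the group.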